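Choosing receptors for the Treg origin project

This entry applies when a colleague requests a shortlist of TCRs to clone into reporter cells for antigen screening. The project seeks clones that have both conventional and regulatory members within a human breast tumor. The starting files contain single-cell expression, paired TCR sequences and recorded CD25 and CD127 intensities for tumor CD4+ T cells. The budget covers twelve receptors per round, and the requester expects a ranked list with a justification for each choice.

1. Assign cells to CD25-negative, CD25+CD127-low and CD25+CD127+ groups before ranking anything. In breast tumors, the double-positive group can resemble activated Tregs and take part in much of their clone sharing. Calling it conventional could spend the entire budget on clones whose members are all Treg-like.

2. Verify the double-positive cells against both other groups from that tumor. Expect FOXP3, CTLA4, ENTPD1, CCR8, LAYN and TNFRSF4, with IL7R retained below conventional levels. High CD40LG, TCF7 and ANXA1 without Treg genes favors a conventional label. This check is required because the pattern has been described in few patients.

3. Review each candidate's CD25+CD127-low members. Cells with scant FOXP3 and high CXCL13, PDCD1 and IFNG are of uncertain identity and should not supply its only regulatory evidence.

4. Summarize each patient separately, so the requester can see where sharing occurs. Give all three Morisita–Horn similarities, using 2Σfg / (Σf² + Σg²) for clone frequencies f and g. Include the clones present in every group and the summed Treg frequency of clones shared with each other group. Use pooled groups only to test sensitivity.

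5. Check candidates against measured sort impurity. At 1–3% contamination, a large Treg clone may acquire an apparent conventional member by error alone.

6. Shortlist clones with convincing members among both Tregs and CD25-negative conventional cells, whether or not they also have double-positive members. Rank them by the smaller of those two cell counts, because the weaker side limits the claim. Return fewer than twelve if necessary.

7. List separately the clones confined to Tregs and Treg-like double-positive cells. They may mark an intermediate state and are worth retaining, but they do not meet the request.

8. Describe the selected clones as shared. A common receptor cannot establish the direction of conversion, and a Treg transcript profile does not prove suppression.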